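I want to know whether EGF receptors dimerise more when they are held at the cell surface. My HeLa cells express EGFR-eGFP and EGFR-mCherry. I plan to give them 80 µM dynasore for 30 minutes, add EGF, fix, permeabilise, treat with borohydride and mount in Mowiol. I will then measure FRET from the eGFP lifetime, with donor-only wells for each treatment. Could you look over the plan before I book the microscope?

Test the dynasore first, because it fluoresces in both green and red. It can survive your whole preparation, spread through the Mowiol and pull eGFP's apparent lifetime from about 2 ns to under 1 ns, mimicking strong FRET. Treated donor-only wells cannot reliably correct this, since the drug's share of photons varies with expression and quenching.

1. Take cell-free wells, untransfected cells and donor-only cells through to mounting, with drug or vehicle. Image both channels at your planned settings and delay.
2. Before masking, look for glow between cells and shortened donor-only lifetimes.
3. Calculate f as drug-dependent counts in untransfected cells divided by total counts in expressing cells. The apparent lifetime is roughly (1 − f)τcell + fτdrug.
4. Unless that bias is well below your expected effect, use dominant-negative dynamin or knockdown.

In the main experiment, calculate E = 1 − τDA/τD against donor-only wells in each row, and confirm that EGFR uptake is blocked. Also measure acceptor anisotropy under polarised donor excitation. FRET lowers it, whereas immobilised drug tends to raise it. Evidence on this interference is limited, so let your blanks decide.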